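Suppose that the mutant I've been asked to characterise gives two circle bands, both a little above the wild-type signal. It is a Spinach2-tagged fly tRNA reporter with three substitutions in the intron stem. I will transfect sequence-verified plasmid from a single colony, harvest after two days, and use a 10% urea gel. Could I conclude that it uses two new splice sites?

A mixed plasmid preparation is the usual suspect for two bands, but a verified clone makes that unlikely.

I would, though, be counting bands as if each were a different sequence. One chain can occupy several positions if it holds several shapes or carries different chemical marks, and joining its ends may help a shape survive denaturation.

Both of my bands could thus contain normally spliced circle, with the new stem bases accounting for the overall lag. I would have invented two cleavage events, and might spend months explaining them.

So that conclusion wouldn't follow. These circles can appear as a doublet while giving one junction sequence, and a few substitutions can reliably retard them with no change at the junction. Conformers or modified bases are probably behind this, though that is unproven. I should excise each band, reverse transcribe it, amplify with divergent primers, and sequence it alongside wild type. New sites should show up as exon bases gained or intron bases lost. If all the junctions agree, I will report that no change in splice sites was detected. Before then, my description stops at "a slower doublet of undetermined cause".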